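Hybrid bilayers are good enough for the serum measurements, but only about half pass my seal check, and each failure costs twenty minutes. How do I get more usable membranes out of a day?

I would make failures cheaper first, by screening early and refolding before you rebuild. Check capacitance straight after folding, then apply 100 mV for 30 seconds. If it clearly fails, lower and raise the buffer to refold. After three failures, swap to a second chamber that is already clean, dry and pretreated. Save the full seal check for promising membranes, and keep its threshold unchanged.

To improve the pass rate, try these one at a time:

- Clean thoroughly after serum, because protein on the rim spoils later seals. Use detergent, copious water and then ethanol if the chamber tolerates it. Failures that increase through the day point here.
- Use a fresh aliquot of blend daily, and allow about ten minutes for solvent evaporation if you fold from monolayers.
- Keep the pretreatment consistent, for example 1 to 2 µL of 1% hexadecane in pentane per side, and retire films that fail repeatedly. If yours contains silicone oil, try hexadecane alone on a fresh film, because silicone oil can make DPhPC/PBD-PEO hybrids leak and refolding won't remove it.
- Try an aperture of 50 to 80 µm, which is usually more stable, although protein insertion may be slower.

If the yield stays near half, reduce the polymer fraction by about a quarter and confirm that the membranes still survive serum. Otherwise, run two chambers in parallel, since even at your present rate at least one should pass about three times in four.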